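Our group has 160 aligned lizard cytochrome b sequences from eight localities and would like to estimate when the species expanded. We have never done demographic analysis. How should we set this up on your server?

I would check population structure first, then estimate the date with a Bayesian skyline in BEAST 2, using a mismatch analysis as a cross-check. I can't confirm what is installed on the server, but these steps also run on a desktop with free software.

Prepare a FASTA alignment and a list of each sample's locality. Keep all 160 sequences, because collapsing identical haplotypes biases the result. Trim ragged ends, leave out outgroups, and translate with the vertebrate mitochondrial code to catch stop codons that suggest nuclear copies.

Next, draw a haplotype network in PopART and run an AMOVA in Arlequin. Lizards often have deep local lineages, and pooling them can distort the history, so analyse distinct lineages separately, ideally with at least 20 to 30 sequences each. For each group, calculate Tajima's D and Fu's Fs, and fit the mismatch distribution with 1,000 bootstraps. Negative statistics and a single smooth peak suggest expansion. Fs is conventionally judged at P below 0.02.

Look at the mismatch curves by locality and pooled, because the model can pass its fit test while dating only one of two nonzero peaks. If two recur, they may reflect old subdivision or successive expansions, so compare them with simulated histories before quoting a date.

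In BEAUti, choose HKY with gamma rate variation, a strict clock and the Coalescent Bayesian Skyline prior with five groups. You must supply a rate, preferably from close relatives. Failing that, 0.01 substitutions per site per million years is a common starting point, and gives times in millions of years. This equals 2% pairwise divergence, and confusing the two halves or doubles your dates.

Run two chains of 50 million steps, sampling every 5,000, and discard the first 10%. In Tracer, check that they agree and that effective sample sizes exceed 200, running longer if needed, then plot the skyline and see where the rise begins. If there are few variable sites, a simple exponential growth model is more stable, although it won't date the onset.

Report the date as a range, repeated at half and double your rate, since the rate is usually the largest uncertainty and you have only one maternal locus.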